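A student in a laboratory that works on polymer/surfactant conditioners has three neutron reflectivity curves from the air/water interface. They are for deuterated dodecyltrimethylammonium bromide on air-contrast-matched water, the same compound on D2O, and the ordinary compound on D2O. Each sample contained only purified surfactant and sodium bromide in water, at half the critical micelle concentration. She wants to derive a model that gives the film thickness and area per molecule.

Neutrons reflect from changes in scattering length density with depth. Because scattering lengths add, a layer has ρ = Σφᵢρᵢ, where φᵢ is each component's volume fraction and ρᵢ is its scattering length density. If deuteration changes only the ρᵢ, every curve arises from the same thicknesses and volume fractions.

That premise can fail when a polyelectrolyte holds extended structures, such as bilayer patches, beneath a monolayer. Their coverage may change with isotopic composition and must then be allowed to differ between curves. These samples, however, contain only surfactant and simple salt, well below micelle formation. They form a simple monolayer, so the usual shared fit is appropriate.

1. Describe the chains in air. Air contributes essentially nothing, so ρ₁ = φ_c ρ_c for a layer of thickness d₁.

2. Describe the hydrated headgroups. Water fills the remaining space, so ρ₂ = φ_h ρ_h + (1 − φ_h)ρ_water for a layer of thickness d₂.

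3. Count the molecules. A layer holds φd/V fragments per unit area, where V is the fragment's volume. Each chain has one headgroup, so φ_c d₁/V_c = φ_h d₂/V_h. This removes one free parameter.

4. Insert the known scattering length densities for each sample, and refine one set of structural parameters against all three curves. Include instrumental resolution, capillary-wave roughness and a background for each measurement.

5. Calculate the results. The nominal thickness is d₁ + d₂, the area per molecule is A = V_c/(φ_c d₁), and the surface excess is Γ = 1/(N_A A), where N_A is Avogadro's number.

6. Inspect the residuals, and check Γ against the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹, where the signal mainly measures the amount of deuterated surfactant.

She should report one structure with its uncertainties. Giving each curve its own coverage would only weaken the constraints that the three measurements provide.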